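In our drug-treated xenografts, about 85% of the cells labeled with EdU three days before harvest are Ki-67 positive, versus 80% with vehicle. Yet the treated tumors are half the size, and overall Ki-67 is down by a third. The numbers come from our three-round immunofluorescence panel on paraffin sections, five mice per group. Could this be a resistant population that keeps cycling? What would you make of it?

I wouldn't call this resistance yet. EdU selects cells that were cycling three days earlier, and they and their daughters are likely to remain Ki-67 positive in either group. With five mice per arm, 85% versus 80% may well be noise.

My reading is that the drug reduces the fraction of cells in cycle, while those that still reach S phase mostly retain Ki-67. That fits the smaller tumors and lower overall Ki-67. Three things are worth checking:

- Ki-67 positive cells may be slowed or arrested, since the protein persists in S or G2 arrest. Compare EdU intensity per nucleus, which roughly halves with each division. Brighter cells in treated tumors suggest fewer divisions, assuming similar initial uptake.
- Signal may carry over between rounds. If Ki-67 followed EdU in the same channel, residual EdU could inflate both percentages and hide a real difference. EdU clicked with AZDye 488 can stay bright through repeated lithium borohydride treatments, even though similar dyes on antibodies bleach. Other dyes and bleaches may differ, so inspect a post-bleach image at the Ki-67 exposure. Unless those nuclei are dark, set aside double-positive counts from a shared channel and stain an adjacent section with the two in separate channels.
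- Cycling cells may be escaping drug exposure. See whether they lie far from CD31-positive vessels and whether a marker of target inhibition is suppressed there.

Start with your existing images. Check the channel assignments, then calculate the EdU-positive fraction of all viable tumor cells, along with EdU intensity. Exclude necrosis and mouse stroma, and treat each mouse as one data point. Fewer labeled cells with similar dilution would suggest a smaller pool cycling normally, whereas bright, undiluted label would favor arrest. If dosing began after the pulse, the labeled fraction says nothing about S phase entry on drug. I'd also stain for cleaved caspase-3, since cell death could contribute to the size difference.

In the next cohort, give EdU during treatment, three days before harvest, then BrdU two hours before harvest, detected with an antibody that doesn't recognize EdU, such as MoBU-1, in a separate channel. Double-positive cells would support continued cycling. To establish resistance, you'd want regrowth on treatment or reduced sensitivity when the residual tumors are reimplanted and treated again.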